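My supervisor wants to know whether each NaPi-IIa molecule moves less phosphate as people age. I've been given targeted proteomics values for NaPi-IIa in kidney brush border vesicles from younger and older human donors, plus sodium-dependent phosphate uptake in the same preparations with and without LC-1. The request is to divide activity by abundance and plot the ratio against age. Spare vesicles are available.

My numerator needs fixing first. LC-1 silences every SLC34 transporter, so I would be crediting NaPi-IIa protein with another 20–40% or so of total uptake that belongs to NaPi-IIb/c. If that contribution varies with age, it could create or conceal a trend.

I'll reassay the spares for sodium-dependent uptake under vehicle (V), NaPi-IIa-selective BAY-767 (S) and LC-1 (P), then divide V − S by each donor's NaPi-IIa abundance. Plotting S − P and P alongside will show me whether NaPi-IIb/c and non-SLC34 transport change with age too.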